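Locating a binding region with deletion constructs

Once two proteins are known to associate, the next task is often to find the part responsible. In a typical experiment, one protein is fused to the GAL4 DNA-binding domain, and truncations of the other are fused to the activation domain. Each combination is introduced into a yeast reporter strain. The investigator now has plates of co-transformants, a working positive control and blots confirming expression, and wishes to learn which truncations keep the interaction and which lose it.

The decisive choice is how many colonies to examine. Colonies carrying the same plasmids need not behave alike, and an authentic interaction may turn on the reporters in only about one in twenty to one in five. Neither the blot nor the positive control reveals this.

If a fraction p responds, n colonies all fail with probability (1 − p)^n. At p = 0.10, the customary half dozen miss the interaction about half the time. Combining colonies into one inoculum loses the fraction and makes true positives look feeble or erratic. Each colony must therefore be scored separately.

1. Measure the parent construct's responding fraction first, using the steps below. For a 95% chance of seeing at least one responder, choose n ≥ ln(0.05)/ln(1 − p), which is 59 at p = 0.05.
2. Pick 50–100 colonies per pair from medium without tryptophan and leucine. Take 100 wherever a negative will define a boundary, and equal numbers of both empty-vector controls.
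3. Patch each lightly onto a gridded X-α-Gal plate that also lacks histidine and adenine, and onto a plate selecting only for the plasmids.
4. Read all plates together after three to five days. Divide the number of growing, blue patches by the number of viable colonies.
5. Compare each pair with its controls by Fisher's exact test, and examine more colonies if the outcome is borderline.
6. Accept an interaction when the excess returns in an independent transformation, even if most patches are blank. Confirm infrequent positives another way, such as by pull-down.
7. Report zero responders as "not detected", with a 95% upper limit of roughly 3/n.

The low fractions quoted derive from a single protein pair in one vector system, so their prevalence is unknown, and the statistics are safeguards rather than validated cutoffs. The fraction does not measure affinity. When nearly every colony responds and controls are clean, a few suffice for a positive call.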